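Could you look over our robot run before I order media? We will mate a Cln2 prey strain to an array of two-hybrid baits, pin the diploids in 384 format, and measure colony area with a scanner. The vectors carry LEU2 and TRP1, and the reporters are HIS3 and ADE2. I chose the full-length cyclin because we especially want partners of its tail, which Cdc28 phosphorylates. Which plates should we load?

Load plates containing a proteasome inhibitor. Phosphorylation of that tail sends Cln2 to the proteasome within minutes, so real partners could scan as empty positions. Inhibiting Cdc28 would arrest the growth you measure and remove the phosphorylation you care about.

Per liter of synthetic dextrose agar at about 55°C, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. The final mix is 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent gets the drug into standard reporter strains.

Pour −Leu/−Trp plates and separate selections additionally lacking histidine or adenine, each with a DMSO/SDS-only twin. Include positive controls, pair every bait with a negative prey, and scan after three days at 30°C. Hits must exceed their negative control on the same selective plate and match it on −Leu/−Trp. Retest them as tenfold dilutions and with purified proteins, since the drug stabilizes much besides Cln2.

This recipe is only lightly tested, so pilot it first. Check by immunoblot that the prey accumulates, and use less drug if it stunts the controls.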